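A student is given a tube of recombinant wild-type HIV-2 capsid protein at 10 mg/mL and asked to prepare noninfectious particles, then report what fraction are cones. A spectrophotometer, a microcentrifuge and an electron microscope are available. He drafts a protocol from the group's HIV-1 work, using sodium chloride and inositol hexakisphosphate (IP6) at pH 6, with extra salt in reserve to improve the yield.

**Question 1. Which change to his draft matters most, and why?**

He should exchange chloride for glutamate. HIV-2 capsid protein is selective about its anion, and even days in 3 M NaCl with IP6 are unlikely to yield particles. NaCl seems to inhibit it, so his reserve salt offers no rescue. In 1 M potassium or sodium glutamate, clouding should take only seconds to minutes. He cannot count on acetate to do the same.

**Question 2. How should he set up a reaction that includes cones?**

He should choose pH 7.0, where cones and tubes form along with some spheres. Keeping the pH that gives HIV-1 cones would leave him with mostly little spheres, and going up to pH 8 would encourage tubes.

Using pH 7.0 stocks, he pipettes 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, plus 1 µL of water. The 52 µL of protein goes in last, since assembly may begin on contact. This 200 µM mixture needs an hour at 37 °C, occasionally several. Bringing protein nearer 500 µM increases cones, while leaving out IP6 gives sheets and open tubes.

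**Question 3. How can he tell that it worked?**

He monitors absorbance at 350 nm, blanked with the same mixture lacking protein. Before spinning, he leaves 3.5 µL on a grid for 90 seconds, then rinses and stains it with 2% uranyl acetate. He sediments what remains at room temperature for ten minutes at 16,000 × g, washes with full assembly buffer, and runs total, soluble and pelleted material on a gel.

Only microscopy distinguishes ordered shells from clumps. He should score 50 or more particles in several regions and treat the cone fraction as approximate, because particles settle unevenly. The salt effect is thinly documented and findings elsewhere are mixed, so he should check it with a parallel NaCl tube.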